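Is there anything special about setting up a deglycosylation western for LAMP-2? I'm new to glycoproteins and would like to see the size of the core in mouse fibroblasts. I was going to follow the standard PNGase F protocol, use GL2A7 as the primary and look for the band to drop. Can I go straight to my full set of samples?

Start with one lysate, because this pairing has a catch. GL2A7 detects LAMP-2 well in untreated fibroblast samples, but after PNGase F the band disappears instead of dropping. You can't get a size, an amount or proof of complete digestion from that. Not all labs see the same thing, so find out how yours behaves.

Make a digest and a mock that differs only in having no enzyme. Blot both with GL2A7, and also with a LAMP-1 antibody that copes with digestion, for example C54H11.

If GL2A7 picks up a band at about 40-50 kDa, carry on with it. No signal in the mock, or no shifted LAMP-1, means that your procedure needs attention. When those controls look right and just the digested LAMP-2 is gone, another antibody is the thing to try, though success isn't guaranteed.

If you have to order before running the test, your best bet is one validated on deglycosylated mouse LAMP-2, preferably against the cytoplasmic tail of your isoform. Hold back the full set until you have seen a core band.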